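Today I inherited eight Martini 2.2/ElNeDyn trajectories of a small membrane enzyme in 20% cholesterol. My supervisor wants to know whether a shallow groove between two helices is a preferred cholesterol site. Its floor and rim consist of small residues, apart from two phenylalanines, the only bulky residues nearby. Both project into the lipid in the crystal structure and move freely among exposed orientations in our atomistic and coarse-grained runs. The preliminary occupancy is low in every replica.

A weak groove in this model makes me think of a particular failure. ElNeDyn holds the backbone, so a large side chain that should be tucked against the core can escape into the membrane and reshape a site unnoticed. That requires a residue that belongs inward. My only candidates are the two phenylalanines, and they already face lipid in the crystal and are mobile atomistically. Their exposure is part of the real surface. Pinning them inward would create a groove for which I have no evidence, so I'll analyze the existing runs in the normal way.

First, I'll plot cholesterol contacts with the protein against time and drop the opening stretch, while the lipids are still redistributing from their starting positions.

Second, I'll fix the list of groove residues and the contact criterion before looking at any more numbers. A bead distance of about 0.6 nm is a reasonable starting cutoff. I'll vary it modestly to see whether the conclusion depends on that choice.

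Third, I'll divide occupied frames by analyzed frames for each replica, then take the mean and its uncertainty across the eight. Neighboring frames are correlated, so the replicas are my independent samples.

Fourth, I'll count arrivals and departures. Many brief visits would mean that cholesterol reaches the groove and readily leaves. Very few visits would make the estimate uncertain and might justify longer runs.

Fifth, I'll compare the groove with similarly sized patches at the same membrane depth. At this concentration, any exposed patch will collect some contacts by chance.

If exchange is well sampled and the groove does no better than those patches, I'll tell my supervisor that it is not a preferred site in this model at this composition. I'll include the cutoff and the spread between replicas with that answer.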